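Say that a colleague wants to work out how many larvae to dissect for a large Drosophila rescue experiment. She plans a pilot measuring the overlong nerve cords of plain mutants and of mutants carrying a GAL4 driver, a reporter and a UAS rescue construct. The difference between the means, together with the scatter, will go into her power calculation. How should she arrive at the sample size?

Her rescue larvae start from the mutant length M, gain any enhancement e from the driver chromosome and reporter, and lose r through rescue. Thus R = M + e − r.

Her planned difference, M − R, equals r − e. Required sample size varies inversely with the effect squared, so enhancement cancelling half the rescue would roughly quadruple it, while still testing the wrong quantity.

Mutants with the same driver chromosome and reporter give D = M + e, so D − R = r. She should include them in both experiments and base the calculation on D − R.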